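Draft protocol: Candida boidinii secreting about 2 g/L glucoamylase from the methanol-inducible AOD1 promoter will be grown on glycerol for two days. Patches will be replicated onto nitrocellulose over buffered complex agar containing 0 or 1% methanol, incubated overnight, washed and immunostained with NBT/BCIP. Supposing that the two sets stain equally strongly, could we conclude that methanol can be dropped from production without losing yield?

Comments: The design compares a turned-down state with a fully active one through a readout that has an upper limit. Where supply is ample, a small surviving activity can reach that limit too. Protein engineers see this when an inhibitory tail, mutated to spoil its binding, still shuts down the enzyme carrying it. Tethering probably keeps it concentrated enough to bind regardless.

Here basal promoter activity would be the survivor, boosted by high secretory capacity and a night's accumulation. Uninduced output would be overestimated, and dropping methanol might sacrifice most of the yield.

Strong AOX1 secretors in Pichia can stain equally at 0 and 1% methanol, probably through derepression and saturation. That rests on little evidence and is only a suspicion for Candida, so check before concluding anything:

1. Add an empty-vector strain as the negative control, and incubate methanol-free plates separately.
2. Include a weak secretor across 0–1% methanol, sampling closely from 0.01 to 0.3%. The responsive range in Pichia is about 0.05–0.2%, but yours may differ.
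3. Western blot serial dilutions of supernatants from density-matched cultures with and without methanol. Consider dropping methanol only if the bands still match at unsaturated dilutions.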